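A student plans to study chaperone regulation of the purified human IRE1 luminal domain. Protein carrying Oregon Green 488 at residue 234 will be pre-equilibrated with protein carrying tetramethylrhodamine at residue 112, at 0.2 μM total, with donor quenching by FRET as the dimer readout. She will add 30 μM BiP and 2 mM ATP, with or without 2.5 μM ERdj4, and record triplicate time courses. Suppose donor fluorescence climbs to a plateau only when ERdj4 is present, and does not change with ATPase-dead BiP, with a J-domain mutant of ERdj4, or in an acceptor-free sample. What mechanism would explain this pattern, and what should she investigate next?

Let's start with what this kind of FRET assay relies on: soluble partners that exchange reversibly, and dyes that come close only because the proteins do. The IRE1 luminal domain is a soluble, self-associating domain, so it suits the method, but we should ask whether the dyes could fool us.

Could the acceptor simply absorb the light? At no more than 0.2 µM, its absorbance is roughly 0.02 or less over a centimetre, and that stays constant during the reaction. Could the dyes stick together? Free dyes generally need far higher concentrations, and any contact within a dimer would still report association. Neither effect readily explains a rise needing both BiP's ATPase and a working J domain.

We might also wonder whether BiP binding brightens the donor directly, but the flat acceptor-free trace answers that.

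So we read the rise as IRE1 dimers being driven towards monomers. ERdj4 binds the luminal domain and, through its J domain, stimulates BiP to hydrolyse ATP. BiP then grips IRE1 in its ADP state, disrupting dimers and hindering their re-formation. The plateau most likely reflects a balance between BiP loading and release, so it needn't mean complete dissociation.

Next, we'd calibrate full donor recovery with excess unlabelled IRE1 and confirm monomerisation by an independent method, such as crosslinking. Comparing the chaperone-driven rate with spontaneous subunit exchange would tell us whether BiP actively splits dimers or traps monomers. Pull-downs could test ERdj4-dependent BiP recruitment. Finally, we'd add a competing BiP substrate peptide at the plateau. Renewed quenching would show reversibility and support the idea that unfolded proteins activate IRE1 by drawing BiP away.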